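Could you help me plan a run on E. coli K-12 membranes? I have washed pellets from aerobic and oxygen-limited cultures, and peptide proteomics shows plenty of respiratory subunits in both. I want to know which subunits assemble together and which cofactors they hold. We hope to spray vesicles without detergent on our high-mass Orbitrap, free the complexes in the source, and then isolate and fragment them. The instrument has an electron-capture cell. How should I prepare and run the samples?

Put 5% (v/v) plain glycerol in the final spray solution, even though you would normally remove it before native MS.

The supercharger should match the amount of lipid you must disperse. Recipes using glycerol carbonate or 3-nitrobenzyl alcohol suit synthetic liposomes with up to 1,000 lipids per protein. Your membranes probably have 30–50, so mild supercharging should suffice. Crowded vesicles also aggregate, which can end a spray long before a fragmentation spectrum is complete. Glycerol both supercharges mildly and stabilizes the membranes.

1. Homogenize each pellet in 500 mM ammonium acetate. Form vesicles by nitrogen cavitation, which avoids sonication's local heating, starting near 750 psi for 20 minutes on ice. Adjust the pressure until light scattering shows uniform diameters of 100–200 nm.
2. Clean up on a 100 kDa filter. Finish at about 300 μg/mL protein in 500 mM ammonium acetate with 5% glycerol.
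3. Spray from uncoated 4–5 μm emitters with a platinum wire at 1.2–1.5 kV. Keep their size and position consistent, since supercharging depends on initial droplet size.
4. Start near −160 V desolvation and 300 °C, with about 5 V in the collision cell for surveys.
5. Run a glycerol-free aliquot at identical settings. Check whether glycerol gives more resolved complexes without collision-cell activation and a signal lasting the whole acquisition.
6. Identify isolated complexes by combined electron-capture and collisional fragmentation, averaging about 2,000 microscans. Separately eject subunits, confirming that masses and charges sum to the precursor and that expected cofactors remain.

The evidence for this recipe is narrow and the lipid explanation is unproven, so treat 5% as a starting point and judge adjustments as in step 5. When comparing your cultures, remember that detection favors abundant proteins with large exposed regions. A deeply embedded complex can be plentiful and still go unseen.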